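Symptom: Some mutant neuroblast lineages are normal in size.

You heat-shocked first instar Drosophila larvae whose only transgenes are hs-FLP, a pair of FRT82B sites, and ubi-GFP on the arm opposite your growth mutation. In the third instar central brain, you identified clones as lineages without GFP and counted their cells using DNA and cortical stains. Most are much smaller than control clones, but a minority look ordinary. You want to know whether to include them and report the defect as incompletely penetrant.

Include them, and report the penetrance you observe.

Ordinary-looking central brain clones call for suspicion when the label depends on losing GAL80, as in MARCM. These neuroblasts can heritably switch off an intact tub-GAL80, so a lineage turns green while remaining heterozygous. Such experiments need a genotype check independent of GAL4 and a count of background clones.

Your larvae carry no GAL80. You recognize clones by loss of a directly expressed marker on the wild-type arm, which is already that kind of genotype check. Score them in the standard way:

1. Confirm from the stock records that the mutation and ubi-GFP both lie distal to the FRT, on opposite homologs. This arrangement makes marker loss report homozygosity.
2. Follow each clone through the stack. Check that the DNA stain is clear wherever GFP is absent, so that poor signal at depth is not mistaken for a clone.
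3. Use control clones made with the parental FRT chromosome, matching heat shock, age, food, and temperature. Compare the same neuroblast types, since lineages naturally differ in size.
4. Code the image files and count cells without knowing which cross they came from. Keep every clone that meets the marker criterion, however healthy it looks.
5. Define "small" from the control distribution. Divide the number of small mutant clones by the total number of mutant clones to obtain penetrance.
6. Plot all clone sizes, state the numbers of clones and brains, and obtain confidence intervals by resampling whole brains.

Apply no correction for GAL80 silencing. The full-sized lineages belong in the result, and it is reasonable to ask whether inherited protein, a redundant gene, or lineage identity explains them. Staining for the protein would be a sensible next experiment.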